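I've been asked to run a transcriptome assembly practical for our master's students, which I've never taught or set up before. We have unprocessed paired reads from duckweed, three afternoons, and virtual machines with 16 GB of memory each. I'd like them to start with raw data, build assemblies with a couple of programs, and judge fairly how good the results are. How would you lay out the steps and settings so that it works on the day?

Subsample to about 2 million pairs, keeping mates together, and compare Trinity with rnaSPAdes.

On afternoon one, run FastQC and fastp (adapter detection, Q20, minimum length 50), then start the assemblers one after the other overnight. Give each identical trimmed reads, four threads, 12 GB and default k-mers.

On afternoon two, filter both assemblies to 300 bases and run BUSCO (viridiplantae, transcriptome mode) and Bowtie2 read mapping.

On afternoon three, compare completeness, mapping rates and full-length matches to Spirodela proteins. Explain that N50 can reward bad assemblies, isoforms inflate BUSCO duplication, and subsampling lowers completeness.

Rehearse on an actual student machine, halving the reads if it's slow. If you substitute SOAPdenovo-Trans to save memory, give both programs Rcorrector-corrected, strictly trimmed reads (Trimmomatic adapter clipping, SLIDINGWINDOW:4:15, MINLEN:30), since light trimming can handicap it unfairly. Preinstall software and databases, check that machines stay on overnight, and keep finished outputs for every step so nobody gets stranded.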